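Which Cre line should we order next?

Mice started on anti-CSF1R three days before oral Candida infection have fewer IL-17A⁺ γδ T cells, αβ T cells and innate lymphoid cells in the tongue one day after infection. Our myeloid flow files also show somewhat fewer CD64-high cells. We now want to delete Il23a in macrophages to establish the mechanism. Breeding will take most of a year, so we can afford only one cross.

Hold the order, because macrophages may be the wrong target. Unlike in many organs, this short blockade in infected tongue selectively removes Langerin⁺ dendritic cells, leaving the macrophage-rich Langerin⁻ CD11c⁺MHCII⁺ pool roughly intact. Your missing CD64-high events could well be those dendritic cells, which carry both CD64 and Zbtb46. They supply IL-1β, IL-6 and IL-23, making their loss the leading explanation for your phenotype.

Run one cohort first. Digest trimmed, minced tongue for 45 minutes at 37°C with trypsin at 1 mg/ml, collagenase IV at 2.4 mg/ml and DNase I, omitting any gradient. Display Langerin against CD11b within live CD45⁺CD11c⁺MHCII⁺ cells, and tally Ly6C⁺CCR2⁺ recruits separately. Compare absolute bead counts against infected isotype recipients, include uninfected groups with and without antibody, and stain epithelial sheets.

If only Langerin⁺ cells decline, choose a driver that targets them and verify deletion in the tongue subsets. The cross is still a real test, since the depletion pattern has little replication and blockade could also impair cells that survive.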